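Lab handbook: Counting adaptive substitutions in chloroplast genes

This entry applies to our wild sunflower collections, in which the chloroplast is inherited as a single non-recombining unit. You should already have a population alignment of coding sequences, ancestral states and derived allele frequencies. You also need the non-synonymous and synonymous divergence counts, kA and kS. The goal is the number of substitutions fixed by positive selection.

1. Compute R = non-synonymous/(synonymous + 1) for polymorphisms below 15% and at 15–75%. A clear decline indicates weakly deleterious mutations, which sweeps can drag to fixation.
2. Calculate a = kA − kS × R(15–75%). A positive value supports sweeps.
3. If both signs appear, recalculate with all unfixed variants from 15% upward. The commonest variants register relaxed constraint, so omitting them usually overcounts adaptation.
4. Keep 15–75% where clonal interference dominates, because beneficial variants accumulate above it.
5. Distrust both windows where background selection dominates, because both can undercount heavily.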